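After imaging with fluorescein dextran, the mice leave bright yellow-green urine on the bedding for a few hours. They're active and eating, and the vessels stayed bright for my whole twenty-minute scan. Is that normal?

Yes, that's normal. Fluorescein dextran contains a spread of molecular sizes, often with a trace of free dye, and the kidneys quickly filter the smaller material. Fluorescein is so intensely coloured that very little turns urine bright yellow-green. Your mice are active and eating, and the vessels stayed bright, so there's no reason to change anything.

How much colour you see depends mostly on the size you inject:

- Dextrans of about 10 kDa or less clear within minutes, giving vivid urine and rapidly fading vessels.
- At 40 kDa, clearance is slower, but a fair amount still reaches the urine.
- At 70 kDa and above, most stays in the circulation through a typical session, and the colour comes mainly from smaller fragments and free dye.

It should be gone within a day or so. Leave a note on the cage card so that animal care staff aren't alarmed, and keep the stock protected from light in frozen aliquots, since old solutions can accumulate free dye.

Free dye mainly matters if you later measure barrier permeability, because it can exaggerate leakage. For that work, clean up the stock first by dialysis or with a centrifugal filter whose cutoff is well below your dextran's size. For ordinary vessel imaging, carry on as you are.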